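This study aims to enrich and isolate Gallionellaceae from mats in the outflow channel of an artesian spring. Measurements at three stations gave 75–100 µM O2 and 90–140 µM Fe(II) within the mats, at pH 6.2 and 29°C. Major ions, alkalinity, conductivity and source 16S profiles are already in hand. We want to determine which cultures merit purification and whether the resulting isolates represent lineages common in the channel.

Our primary design criterion is that field O2 and Fe(II) occur where cells accumulate. Semisolid overlays fall well short of both. In liquid over flat plugs, cells descend with their oxides to the nearly anoxic FeS surface. We will therefore use liquid medium with an FeS-free shelf beside the plug.

1. Medium will reproduce the channel's Na, K, Mg and Ca, with conductivity as a check. It will contain 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. Bicarbonate and CO2 will establish site pH and alkalinity after autoclaving.
2. Each 10 mL screw-cap tube will receive 1.5 mL of sterile medium with 0.5% agarose, left for 30 minutes to solidify.
3. FeS suspension will be mixed 1:1 with medium and autoclaved with 1.3% agarose. A 0.6 mL portion will be set against one side at about 45°. Tubes with no exposed base will be rejected.
4. We will add 4 mL of liquid medium and retain an air headspace. Oxygen decreases with depth, so a headspace reduced to field levels would probably leave the shelf short.
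5. Shelf O2 and Fe(II) will be tracked in uninoculated tubes for two weeks by microelectrode and colorimetric assay. If either misses the field range, we will vary plug volume or liquid depth and measure again.
6. Tubes will receive 100 µL of 10^-4, 10^-5 or 10^-6 mat dilutions and remain in darkness at 29°C for 14 days.
7. The outcome will be the qPCR ratio of Gallionellaceae to total bacterial 16S copies in shelf precipitates, reported by dilution. The most dilute inocula may enrich best.
8. The highest-ranking tube will undergo three or four dilution series to 10^-7, followed by purity checks.

We will not interpret copy ratios as cell fractions or assume that blanks exactly describe growing cultures. The design has been tried in few environments and may miss the most abundant lineage, so each isolate will be compared with the source profiles before we call it representative.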